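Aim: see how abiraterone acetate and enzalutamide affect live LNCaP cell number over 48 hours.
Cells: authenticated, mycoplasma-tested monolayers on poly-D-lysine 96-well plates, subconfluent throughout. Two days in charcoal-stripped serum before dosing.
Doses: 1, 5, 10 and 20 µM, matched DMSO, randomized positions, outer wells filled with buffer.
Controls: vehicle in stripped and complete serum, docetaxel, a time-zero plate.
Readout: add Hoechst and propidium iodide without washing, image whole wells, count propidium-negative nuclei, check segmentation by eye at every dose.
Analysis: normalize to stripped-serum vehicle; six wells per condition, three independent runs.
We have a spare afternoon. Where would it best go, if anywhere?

Fewer live nuclei in drug-treated wells could reflect cells lost during handling, a real concern with loosely attached LNCaP. Here the plates are coated and the dyes are added without washing, so that route is largely closed. Matched DMSO accounts for solvent, while randomized positions and buffer-filled outer wells address evaporation and plate gradients. Whole-well imaging removes bias from uneven settling. Direct counting also avoids mistaking a metabolic change for a change in cell number.

Abiraterone acetate is poorly soluble, so precipitate at the upper doses is possible, and either drug might alter clumping or nuclear shape. Anything of that kind large enough to distort the counts should be visible when segmentation is inspected at every dose. A decrease at 10 or 20 µM might be unrelated to androgen signaling, but the stated aim is the effect on live cell number, which would still be measured correctly. The time-zero plate will show whether counts fell below their starting level or merely rose more slowly.

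A flat response has other possible causes. Crowding is excluded by the subconfluent cultures, and an assay unable to detect cell loss would be exposed by docetaxel. The more serious possibility is that two days in stripped serum slows growth and leaves little androgen signaling to inhibit, so that another 48 hours reveals little. The design already makes this visible: stripped-serum vehicle against time zero shows how much growth was available to suppress, and complete-serum vehicle shows how much the stripping removed. A null would then be read as little effect under androgen-depleted conditions over this interval. Adding an androgen-stimulated arm would answer a further question, but it is not needed to interpret this one.

Authentication and mycoplasma testing have dealt with the obvious culture problems, and three independent runs will show whether the response repeats. None of the plausible outcomes leaves an ambiguity about cell number that an extra afternoon would resolve. Run the experiment as written and spend the afternoon on something else.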